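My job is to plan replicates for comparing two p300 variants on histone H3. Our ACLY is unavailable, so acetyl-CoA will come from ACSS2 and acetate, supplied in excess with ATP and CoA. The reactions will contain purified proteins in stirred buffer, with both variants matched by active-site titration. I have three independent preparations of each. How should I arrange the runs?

Unequal amounts of active enzyme would be the first concern, but the titration covers that.

I am also exchanging one source of a metabolite for another, which can fail when the sources serve distinct pools. That is probably why ACSS2 with acetate doesn't replace the citrate-ACLY supply in export-deficient airway basal cells. There it worsens ciliation despite more total acetyl-CoA, while citrate plus a transporter partly helps.

But separate pools need something to separate them. My proteins share one stirred solution, where p300 meets identical molecules whichever enzyme made them, and no cell is present for excess ACSS2 to harm.

I'll use ACSS2 and acetate as planned. Each run will pair one preparation of each variant, in duplicate from one master mix, and I'll compare initial rates with three preparations as my sample size.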